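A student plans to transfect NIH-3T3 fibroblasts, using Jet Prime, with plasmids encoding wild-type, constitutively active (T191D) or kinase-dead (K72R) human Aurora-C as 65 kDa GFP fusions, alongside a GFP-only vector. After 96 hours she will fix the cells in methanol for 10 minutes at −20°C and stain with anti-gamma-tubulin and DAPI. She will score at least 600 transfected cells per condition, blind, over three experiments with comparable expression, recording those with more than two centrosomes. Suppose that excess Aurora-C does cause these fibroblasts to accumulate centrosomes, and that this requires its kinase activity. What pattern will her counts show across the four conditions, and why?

GFP contributes about 27 kDa of each 65 kDa fusion, so it is reasonable to ask whether the tag could affect the counts. To change the pattern, it would have to disable the kinase or cause centrosome accumulation itself. Neither is likely, because GFP folds as a separate domain and Aurora kinases generally tolerate it. Moreover, GFP alone controls for the tag, while K72R is the same bulky fusion, comparably expressed, without catalytic activity.

Wild-type and T191D Aurora-C will therefore both raise the percentage of transfected cells with more than two gamma-tubulin foci. T191D may score somewhat higher, but need not, since overexpressed wild-type kinase can activate by autophosphorylation. K72R will stay near the low background of the GFP-only cells.

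Ninety-six hours allows several cell cycles in which excess kinase activity can generate extra centrosomes, for example through failed cytokinesis followed by another round of duplication. The expected pattern is **T191D ≥ wild type > K72R ≈ GFP alone**.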